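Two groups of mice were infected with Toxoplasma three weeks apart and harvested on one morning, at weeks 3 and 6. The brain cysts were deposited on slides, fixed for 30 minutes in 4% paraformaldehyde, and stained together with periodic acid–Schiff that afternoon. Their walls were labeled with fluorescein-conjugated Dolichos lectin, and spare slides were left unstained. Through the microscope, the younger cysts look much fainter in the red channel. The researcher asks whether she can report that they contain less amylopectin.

**1. When does slide handling make cysts look misleadingly faint, and does that apply here?**

The problem arises when cysts are fixed and stored in methanol at −20 °C, often in the hope of retaining carbohydrate. They then fluoresce more weakly than paraformaldehyde-fixed cysts kept in cold buffer, and a fixed threshold underrates their amylopectin. Her slides all went through paraformaldehyde and were stained together on the day of harvest. Neither methanol nor unequal storage can explain the difference. She can take the ordinary reading that less fluorescence indicates less amylopectin, with no correction or repeat harvest.

**2. How does she turn the impression into a measurement?**

She sets an exposure at which the brightest cysts remain unsaturated and uses it for both ages. She selects about 30 cysts at random from each group, takes a red image through the center of each, and traces the outline from the lectin signal. Next she sorts the enclosed pixels into background, low, intermediate and high classes. Values of 10, 25 and 50 are reasonable first dividing lines for 8-bit images. Once she has adapted them to her histograms, she applies the same lines everywhere. For each cyst, she calculates the pixels in a class divided by the total pixels, and she compares these proportions between ages.

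**3. What completes the case, and what may she conclude?**

She runs the routine specificity control. One spare slide receives 10–25 units of amyloglucosidase in pH 4.6 citrate buffer, another receives only buffer, and both sit overnight at room temperature before staining. The enzyme should remove most of the fluorescence. If it does, and the week 3 pixels lie mainly in lower classes than the week 6 pixels, she can report that the younger cysts hold relatively less amylopectin. That is biologically reasonable, since reserves can be low early in chronic infection.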